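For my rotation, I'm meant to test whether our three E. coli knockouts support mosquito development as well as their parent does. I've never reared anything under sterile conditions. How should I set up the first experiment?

Start with a small pilot using just the parent and a no-bacteria control, then add the knockouts once that works. Assuming you have Aedes aegypti, germ-free larvae on ordinary autoclaved food stall as first instars, while those given E. coli usually pupate in about six to ten days.

In a biosafety cabinet, put a few hundred eggs in a cell strainer and move it through 70% ethanol for five minutes, fresh 1% sodium hypochlorite for three to five, ethanol again, and three sterile water rinses. Break up clumps, which shelter microbes. Hatch overnight in sterile water, using a brief vacuum if needed. If few hatch compared with untreated eggs, shorten the bleach step.

Put one larva in each well of a 24-well plate with 2 mL of sterile water and about 50 µL of autoclaved 5% finely ground fish food. Wash overnight cultures twice to remove broth and antibiotics, match them by OD600, and inoculate separate plates at about 10³ and 10⁸ CFU/mL, plating to confirm the doses. The low dose matters because a heavy inoculum can hide a metabolic defect, probably by supplying nutrients the cells made in broth. If the parent is unreliable at 10³ in your pilot, raise it to the lowest dose that works. Keep the plates in a humid box at 27 to 28°C on a 12-hour light cycle, feeding equally every two or three days without letting the water foul.

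For the real comparison, use 24 larvae each for the parent and three knockouts at each dose, plus a germ-free control. Give each treatment its own coded plate to limit cross-contamination, rotate shelf positions, and run three to five independent batches, treating these as your replicates. Score death, pupation and emergence at the same time daily for two weeks, noting stalled larvae, and move pupae to closed tubes before adults emerge. Compare each knockout with the parent at the same dose. Time to pupation often reveals differences that final survival misses.

Check sterility by incubating some hatched larvae in LB for several days, and suspect contamination if germ-free controls molt. Also plate the rearing water around day three and a few washed, crushed fourth instars from spare wells, since a knockout may simply grow or colonize poorly, especially at the low dose. If one shows a delay or gives fewer adults, confirm it by complementation. Ask for eggs now, as the colony may need a couple of weeks to supply them.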